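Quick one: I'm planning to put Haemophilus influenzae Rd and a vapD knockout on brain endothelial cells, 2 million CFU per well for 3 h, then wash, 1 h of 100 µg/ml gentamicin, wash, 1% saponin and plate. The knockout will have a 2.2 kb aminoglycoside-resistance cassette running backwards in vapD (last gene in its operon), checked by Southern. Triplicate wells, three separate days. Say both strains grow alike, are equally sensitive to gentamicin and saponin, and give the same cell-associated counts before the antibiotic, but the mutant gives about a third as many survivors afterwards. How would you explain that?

If this result were to mislead you, the likeliest culprit would be something a Southern can't see, since it confirms where the cassette sits but not what it does to nearby transcripts. Classic polarity needs a downstream gene in the same operon, and vapD is last. A reversed cassette could still send antisense RNA into the upstream partner, vapX, or destabilise the shared message. To explain your result, though, that would have to cut survivors threefold independently of VapD while leaving growth and attachment untouched. The main job of that antitoxin is to restrain the protein you have removed, so this is possible but unlikely.

The other candidate is the selection step, because an aminoglycoside-resistance enzyme could alter killing by gentamicin. Cross-resistance would give the mutant more survivors, however, and you see fewer, with equal sensitivity measured directly. Your growth and saponin comparisons likewise make poorer multiplication or recovery an unconvincing explanation.

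That leaves the question of where the bacteria are lost. Cell-associated counts are usually dominated by bacteria on the surface, so equal counts show similar attachment without showing equal entry. The gentamicin count reflects both how many got inside and how many stayed alive there, and one time point can't separate the two.

I would read this as a real defect after attachment, most probably caused by losing vapD: the mutant enters endothelial cells less efficiently, survives less well once inside, or both. VapD is a toxin-antitoxin nuclease, so a role in adapting to intracellular stress is plausible, although this experiment doesn't establish it. To locate the defect, follow survivors for several more hours in lower-dose gentamicin. Parallel curves would point to entry or very early killing, and diverging curves to continued survival or growth. Complementation, preferably with vapXD together to avoid unopposed toxin, would confirm the assignment to this locus.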